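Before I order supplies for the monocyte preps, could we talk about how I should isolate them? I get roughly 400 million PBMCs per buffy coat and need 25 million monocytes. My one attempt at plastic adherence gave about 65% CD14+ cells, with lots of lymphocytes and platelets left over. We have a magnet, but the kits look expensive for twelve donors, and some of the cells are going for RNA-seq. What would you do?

I'd use CD14 positive selection for all twelve donors. It usually gives around 95% purity, whereas adherence activates monocytes and leaves variable contamination that would show up as donor differences in your RNA-seq.

You can save money by sorting only what you need. Your 400 million PBMCs should contain 40 to 80 million monocytes, so stain for CD14 first and assume about 70% recovery. At 15% monocytes, 250 million PBMCs is enough. Miltenyi's standard dose is 20 µL of beads plus 80 µL of buffer per 10 million cells, for 15 minutes in the fridge, which comes to about 6 mL of beads for the study. Half that dose often works, so buy one vial and compare yield and purity on a practice prep. Check your magnet before ordering, because column and column-free systems aren't interchangeable, and budget for LS columns if needed.

Remove the platelets before adding beads, using two or three spins at 120 to 200 g for 10 to 15 minutes at room temperature with the brake off. Then work cold in PBS with 0.5% BSA and 2 mM EDTA, and filter out clumps before sorting.

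Negative selection is better if you need untouched cells or the CD14-low nonclassical subset, though you must then choose a pan-monocyte kit that retains CD16+ cells. It generally costs more and gives slightly lower purity. If beads for everything are unaffordable, bead-purify 20 to 30 million PBMCs for sequencing and put the rest over a Percoll gradient, accepting roughly 75 to 90% purity for culture. That only works if you're sequencing freshly isolated cells.

For those baseline samples, lyse one to two million monocytes straight after sorting and store them at minus 80 °C for extraction together. Record each donor's purity, and keep the time from blood collection to processing consistent, since an overnight hold changes monocyte expression considerably.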